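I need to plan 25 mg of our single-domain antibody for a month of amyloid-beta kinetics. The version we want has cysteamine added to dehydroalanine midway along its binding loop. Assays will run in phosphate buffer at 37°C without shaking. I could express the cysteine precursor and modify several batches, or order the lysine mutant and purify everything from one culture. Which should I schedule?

The second option assumes that two residues are interchangeable because their side chains look alike, however they were made. But making a residue chemically can disturb the chain that holds it, and an activity gain could come from that disturbance.

In our case the alpha carbon loses its handedness, then comes back as both D and L. Cells will give me only L. Perhaps the D form does the work, or perhaps the reactions nudge the loop into another shape. Nobody knows, and the evidence covers just one site, but lysine can lack the improvement even after going through the same reactions. I could spend the month characterizing the wrong inhibitor, with even parent-level activity uncertain.

I'll schedule the chemistry. My pilot will use reduced, desalted precursor at 75–100 μM with 500 equivalents of 2,5-dibromohexanediamide, at pH 8 and 37°C for five hours. Then comes cysteamine, 500–1,000 equivalents for roughly an hour. I'll follow conversion by LC-MS and test each batch for inhibition. The mutant, treated and untreated, can join the parent and adduct in one dilution series, and I'll switch only if it matches the adduct in dose response and mechanism.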